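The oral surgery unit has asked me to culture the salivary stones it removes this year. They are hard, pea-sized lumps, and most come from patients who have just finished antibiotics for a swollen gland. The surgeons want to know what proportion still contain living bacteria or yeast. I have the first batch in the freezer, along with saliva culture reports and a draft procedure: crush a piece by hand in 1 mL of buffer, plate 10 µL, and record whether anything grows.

I should start with what a blank plate would mean. I am sampling 1% of the suspension, so one colony represents 100 colony-forming units (CFU) per mL. After antibiotics, there may be only a few hundred survivors, and any left inside coarse grit will never reach the agar. A slightly poorer crush could change my answer from yes to no.

I will therefore use bead beating. With kidney stones, one short cycle seems to free more organisms than it kills, while brief hand grinding may miss about a quarter of positives. That evidence is thin and may not transfer to salivary stones, so I will check it as I go.

1. I will split each stone into portions of matching weight and randomly assign them to beating or grinding, each in 1 mL of sterile phosphate-buffered saline with 30% glycerol.
2. I will beat once in a reinforced tube with metal beads, starting at 15 seconds and about 8,000 rpm. Spare pieces will show me the shortest run that makes a slurry on our machine.
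3. I will plate 10 µL each on blood and MacConkey agar, processing stone-free blanks alongside.
4. I will incubate at 37°C in 5% carbon dioxide for 48–72 hours, identify even single colonies, and multiply counts by 100 to get CFU/mL.
5. Among n stones, I will count b positive only by beating and c positive only by grinding. The gain is (b − c)/n, and I will assess it with the exact McNemar test.
6. For each disagreement, I will check whether the heavier portion was the one that grew, then compare the isolate with the blanks and the saliva report.

The surgeons also need to know that these conditions miss anaerobes and some fastidious organisms, both common in the mouth. I will report blank plates as "no growth detected."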